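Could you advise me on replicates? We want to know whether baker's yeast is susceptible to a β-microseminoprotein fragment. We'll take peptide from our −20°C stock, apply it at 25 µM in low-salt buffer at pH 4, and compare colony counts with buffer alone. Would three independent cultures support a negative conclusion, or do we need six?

However many cultures you grow, all will depend on one stock being active. If something bound to a reagent is suppressing it, every replicate inherits the suppression, and their agreement only makes the error convincing.

Against Candida albicans, stored fragments can stop killing even in acidic buffer without added calcium, probably because trace calcium binds them. I would suspect the same with baker's yeast, which you might then wrongly call resistant.

EDTA restores killing of Candida, so start with three cultures and spend the spare tubes on that test. Split each among buffer, 25 µM EDTA, peptide, and peptide premixed with 25 µM EDTA. Score peptide against buffer and the premix against EDTA alone, since your yeast may be sensitive to the chelator. Run the same set on C. albicans, and trust a negative at this dose only if the premix kills Candida while baker's yeast survives it.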